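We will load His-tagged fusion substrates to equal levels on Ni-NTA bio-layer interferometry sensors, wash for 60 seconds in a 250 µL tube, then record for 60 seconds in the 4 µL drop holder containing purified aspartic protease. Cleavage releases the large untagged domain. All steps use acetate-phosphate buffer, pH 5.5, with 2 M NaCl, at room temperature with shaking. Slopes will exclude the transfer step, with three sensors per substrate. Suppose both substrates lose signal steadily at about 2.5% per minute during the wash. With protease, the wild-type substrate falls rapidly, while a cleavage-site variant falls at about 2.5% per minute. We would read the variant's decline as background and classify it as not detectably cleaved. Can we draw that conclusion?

Your reading depends on the loss during the wash predicting what the same sensor would lose in the drop without protease. Some loss is expected, since pH 5.5 partly protonates the histidines and weakens their hold on nickel. Buffer and temperature are the same in both steps, so that chemistry should carry over. Excluding the transfer removes the signal jump, and the rapid wild-type decline supports the enzyme being active.

The vessel does change, however. Could released substrate accumulate in 4 µL and rebind? If a sensor holds roughly a nanogram of a 50 kDa protein, losing 2.5% gives only about 0.1 nM in the drop, which should be too little to matter at this pH.

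Rebinding right at the surface is harder to dismiss. A His tag that lets go of a dense Ni-NTA layer often reattaches before escaping, so the observed loss depends partly on how well liquid sweeps the tip. Shaking a 250 µL tube and shaking a tiny drop held by surface tension need not produce the same flow. The drop is also more exposed to evaporation, which could add drift. Using a preceding wash as the baseline works when these conditions stay constant, and here that has not been established.

Would the difference matter? It hardly would for the rapidly falling wild type, but the variant's whole signal is the size of the assumed background. If background in the drop were 0.5% per minute, for example, the remaining 2% could be cleavage. The matching slopes may well mean no cleavage, but three sensors would simply repeat any bias between vessels.

So you cannot draw that conclusion yet. Run three equally loaded variant sensors through the same wash and into a 4 µL drop without protease, including any enzyme storage buffer carried into the real reaction. Classify the variant as not detectably cleaved under these conditions only if its slope with protease is indistinguishable from that control.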